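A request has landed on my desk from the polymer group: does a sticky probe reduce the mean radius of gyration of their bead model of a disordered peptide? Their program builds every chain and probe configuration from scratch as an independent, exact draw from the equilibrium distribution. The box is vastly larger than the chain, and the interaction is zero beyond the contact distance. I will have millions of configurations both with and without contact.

I would ordinarily compare bound with unbound configurations, whose flaw is that unbound frames in disordered androgen receptor simulations are more expanded than a protein-only run, mimicking compaction. That could come from binding timescales or from slow sampling. Both require a trajectory that remembers its past, and these configurations are independent equilibrium draws. In this huge box, a chain out of contact simply has the free chain's distribution. I'll split the configurations by contact, subtract the unbound mean radius from the bound mean, and report the difference with its ordinary standard error.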